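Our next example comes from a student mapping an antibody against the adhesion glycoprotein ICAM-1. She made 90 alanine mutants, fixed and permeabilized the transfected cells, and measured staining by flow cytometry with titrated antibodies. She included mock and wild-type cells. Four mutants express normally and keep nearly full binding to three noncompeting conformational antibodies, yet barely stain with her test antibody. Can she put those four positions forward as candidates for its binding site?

Compare the test antibody with the controls, expressing each as 100 × (mutant − mock)/(wild type − mock). If it falls below 25% while they stay above 75%, she has her candidates.

When would we hesitate over those reassuring controls? We would if they came only from lectin-captured detergent lysates, where binding can survive despite being impaired in cells. But she stained cells, so her controls already describe membrane-associated protein. She can go ahead, keeping the word "candidate" because a residue may support a site without touching the antibody.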